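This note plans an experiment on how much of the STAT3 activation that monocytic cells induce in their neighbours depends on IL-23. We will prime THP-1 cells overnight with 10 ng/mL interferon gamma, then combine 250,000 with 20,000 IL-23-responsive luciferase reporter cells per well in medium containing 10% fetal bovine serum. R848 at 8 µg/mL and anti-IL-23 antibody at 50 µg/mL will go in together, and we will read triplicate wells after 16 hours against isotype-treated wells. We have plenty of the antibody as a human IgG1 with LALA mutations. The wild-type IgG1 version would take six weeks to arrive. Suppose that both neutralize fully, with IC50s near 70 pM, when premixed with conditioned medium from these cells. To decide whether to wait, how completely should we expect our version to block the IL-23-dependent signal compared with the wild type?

LALA leaves antigen binding intact, so I start by expecting equal blockade. However, premixing gives the antibody time to bind, whereas in coculture it must intercept fresh IL-23. Interferon gamma also raises CD64 on THP-1 cells, which could hold wild-type antibody at the source, and fetal serum supplies little competing IgG. Could that give the wild type an advantage?

Your dose is 0.05 g/L ÷ 150,000 g/mol, or about 330 nM, so depletion is implausible. Assuming an on-rate of 10⁶ per molar per second, capture takes 1 ÷ (10⁶ × 3.3 × 10⁻⁷), about three seconds. With diffusion near 100 µm²/s, IL-23 travels roughly √(100 × 3) ≈ 17 µm. Some could therefore reach an adjacent reporter, but a few seconds' secretion is tiny beside the hours of accumulation in isotype wells.

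Would CD64 catch that remainder? If I allow 100,000 antibodies per cell, that is 10⁵ ÷ (6 × 10²³) ≈ 1.7 × 10⁻¹⁹ mol. Just 10 pL of surrounding medium, within that diffusion range, holds 10⁻¹¹ L × 330 nM = 3.3 × 10⁻¹⁸ mol. Soluble antibody dominates, so surface capture should matter mainly at much lower doses. Delivery within tight contacts could be an exception, but I see no particular reason for these cells to form sealed synapses with a reporter line.

Wild-type Fc might also alter cytokine output, although monomeric IgG does little to cross-link receptors, and that would not represent better neutralization. Other STAT3 activators induced by R848 would escape both versions.

I would go ahead with LALA. At 50 µg/mL, I expect near-complete blockade of the IL-23-dependent signal, probably 90% or more, with any difference from wild type too small for triplicates to resolve. I am fairly confident, though my kinetic values are assumed. I would include a threefold higher dose with matched isotype to confirm a plateau before calling the residual signal IL-23-independent.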